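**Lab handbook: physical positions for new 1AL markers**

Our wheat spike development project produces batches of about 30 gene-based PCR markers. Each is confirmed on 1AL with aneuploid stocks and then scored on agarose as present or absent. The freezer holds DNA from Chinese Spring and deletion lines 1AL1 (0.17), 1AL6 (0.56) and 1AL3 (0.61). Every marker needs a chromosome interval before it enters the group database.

Assign intervals with 1AL1 and 1AL3, and treat 1AL6 as supplementary.

1. **Run each marker on all three lines and Chinese Spring.** 1AL6 retains some sequences from beyond 0.61, so its bands alone cannot establish a proximal position, however well they replicate.
2. **Add several known distal markers at spaced positions.** A single control may be among those that 1AL6 has lost.
3. **Check that losses nest in breakpoint order.** Whatever 1AL3 lacks should be missing from both shorter arms. This also tests our own seed lot, which matters because evidence on 1AL6 is limited.
4. **Drop any line's breakpoint as a boundary if several markers reproducibly break the order.** Look up its other aberrations, since cytological arm length does not show what survives elsewhere.
5. **Enter bins from the consistent pair.** Use centromere–0.17 for bands in both, 0.17–0.61 for 1AL3 only, and 0.61–1.00 for neither. Enter "1AL, bin unresolved" if a 1AL6 band is the only result, so that the marker stays available for distal targets.
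6. **Compare with linkage or syntenic order.** Broad agreement provides independent support, although a perfect match is unlikely.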